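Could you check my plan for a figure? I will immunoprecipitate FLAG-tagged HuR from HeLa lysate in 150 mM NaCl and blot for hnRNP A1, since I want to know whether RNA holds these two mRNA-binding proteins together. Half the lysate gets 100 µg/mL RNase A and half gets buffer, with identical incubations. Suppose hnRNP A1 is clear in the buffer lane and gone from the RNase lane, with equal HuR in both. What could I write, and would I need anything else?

You could write that the association is RNA-dependent, and your two tubes would be enough.

The outcome that takes more work with an mRNA-binding bait is a partner that stays. Some partners withstand RNase A at 150 mM NaCl, and withstand high salt alone, yet lose binding when digested in high salt. A surviving band would therefore call for digested and undigested pairs at 150, 450 and 600 mM before you described it as RNA-independent.

In the case you describe, the ordinary digest has already removed hnRNP A1. The buffer lane shows that the association lasts through the incubation, and equal HuR recovery shows that you have not simply pulled down less bait. Raising the salt would not change that conclusion.

Split one lysate as planned, incubate the halves side by side, and immunoprecipitate with equal amounts of beads. Run both eluates on one blot and divide each hnRNP A1 signal by its HuR signal. If the partner disappears as you suppose, report an RNA-dependent association and finish the figure with those two conditions.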